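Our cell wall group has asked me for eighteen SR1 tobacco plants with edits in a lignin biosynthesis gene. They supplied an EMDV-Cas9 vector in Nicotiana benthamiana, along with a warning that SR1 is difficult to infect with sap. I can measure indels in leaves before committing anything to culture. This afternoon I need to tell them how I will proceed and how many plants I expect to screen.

A rushed answer would put tobacco on top of a graft as the phloem sink and read leaf editing as plant yield, leaving me short twice over. Tobacco rootstocks get roughly threefold more editing, so I will inoculate N. benthamiana scions after a week of healing on SR1 stocks, in containment. Support is limited, so I will reverse a few to check.

Infected cells seem to regenerate poorly, so I will divide the plants needed by half the leaf frequency. With 60% leaves, that means 18 / 0.30 = 60 regenerants, plus spares.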